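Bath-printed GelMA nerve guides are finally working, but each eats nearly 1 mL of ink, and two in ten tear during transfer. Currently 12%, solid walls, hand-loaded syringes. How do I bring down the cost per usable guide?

Go after wasted ink first. A 20 mm guide with a 2 mm bore and 0.5 mm walls holds only about 0.08 mL, so weigh one of yours. If it is far below 1 g, print several per loading, backfill a small syringe with a positive displacement pipette, spin out bubbles and prime only once.

For the tears, melt a gelatin bath completely at 37 °C, then lift each guide submerged in a spoon or on a loose rod. If they split between layers, reduce layer height by about 20%. Eliminating tears alone saves a fifth per usable guide.

Keep 12% and solid walls for now, since reducing either weakens them. If the guide itself holds most of the ink, try 20% thinner walls and check suture retention.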